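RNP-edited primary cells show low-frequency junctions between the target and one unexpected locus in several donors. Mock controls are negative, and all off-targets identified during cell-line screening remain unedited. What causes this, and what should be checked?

The likeliest cause is translocation between the target break and an off-target cut that the cell-line screen missed. Screens can miss infrequent breaks, and sequence variants, chromatin and delivery differ between systems, so clean results at known sites don't exclude others. Alternatively, the target break may be joining a fragile or naturally breaking locus. PCR chimeras and mismapping also need excluding.

Start with the partner breakpoints. Tight clustering about 3 bp from a PAM beside a guide-like sequence indicates off-target cutting. Allow up to six mismatches and bulges, and check the donors' own sequence. Scattered breakpoints suggest fragility, extensive homology to the target suggests recombination or an artifact, and an identical junction in every donor raises the possibility of contamination.

Then deep-sequence the partner locus for indels in edited and mock cells, and confirm the junction by ddPCR on fresh DNA. Absent indels don't exclude rare cutting. The most informative control is a second guide against the same target, since guide-specific junctions should disappear while those from a fragile site should persist.

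For an off-target, use high-fidelity Cas9, less RNP or another guide, and repeat discovery in primary cells with CAST-seq. Also predict sites with a tool such as COSMID, and deep-sequence both predicted and experimental candidates in the primary cells, including those negative in the cell line. If junctions persist across guides, consider base or prime editing. Either way, check for cancer-relevant genes at the partner locus and track junction frequency over two to three weeks for expansion.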